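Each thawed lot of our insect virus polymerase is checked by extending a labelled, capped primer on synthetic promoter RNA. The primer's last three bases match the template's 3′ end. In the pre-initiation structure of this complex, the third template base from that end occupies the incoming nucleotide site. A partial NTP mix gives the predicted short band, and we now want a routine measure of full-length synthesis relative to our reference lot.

1. Keep the three-match primer. Losing product on adding an NTP is a risk when a primer pairs beyond the +1 base of a rigidly held template. Here base 3 is at +1, so the primer already ends in the right place.

2. Run a time course with all four NTPs, using equal amounts of test and reference enzyme so that rates are comparable.

3. Include a no-enzyme lane to establish background.

4. Quantify full-length product over the linear interval, where signal tracks activity, and report the test rate divided by the reference rate.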